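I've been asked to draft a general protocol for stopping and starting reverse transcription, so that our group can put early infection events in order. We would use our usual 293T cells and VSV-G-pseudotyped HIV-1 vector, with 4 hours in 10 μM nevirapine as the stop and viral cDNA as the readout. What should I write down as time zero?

The customary choice is the medium change, but that assumes synthesis resumes right away, and after this pulse it stays suppressed. Reversible binding isn't enough to give me a starting time, and why the suppression persists is still unexplained.

I'll have to see the restart in our cells. I'll divide pulsed cultures between one change of medium and several washes, then quantify late cDNA by qPCR immediately and after 2 and 4 hours. Never-treated and always-treated cultures will be my references. I'm watching for the first increase, since particle decay could shrink the endpoint even if nothing is delayed.

More washing, less drug and a briefer stop are sensible things to try, though I can't count on any of them. Less drug also means confirming that the stop still holds.

Removal becomes time zero if both groups pick up promptly. If only the washed cultures do, washes become mandatory. If both stall, I'll lower the dose or shorten the stop and test again before circulating the protocol.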